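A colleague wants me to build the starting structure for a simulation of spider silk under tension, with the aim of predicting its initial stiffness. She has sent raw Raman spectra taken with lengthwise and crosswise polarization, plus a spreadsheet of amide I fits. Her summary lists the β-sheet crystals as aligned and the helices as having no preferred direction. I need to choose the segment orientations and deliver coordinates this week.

The predicted stiffness will inherit whatever orientations I build in, and her spreadsheet cannot justify random helices. Coexisting axial α- and 3₁-helices pull amide I polarization in opposite directions, sometimes leaving none.

Before placing anything, I'll refit the raw pair over 1150–1750 cm⁻¹, tying centers, widths and shapes together and retaining the intensity scale. I want P = (I∥ − I⊥)/(I∥ + I⊥) for the heights at 1658, 1266, 1241 and 1416 cm⁻¹, with uncertainties from repeat spectra and about 15 perturbed fits.

Random placement is defensible only if all of those are convincingly near zero. If 1658 is flat but 1266 and 1416 are polarized, I'll build oriented helices of both kinds. The 1241 band is only supporting evidence, because her crystals contribute to it. If the pattern is ambiguous, I'll deliver both arrangements.

Even a clear result won't fix the helix ratio and alignment separately, so we should simulate several combinations and report a stiffness range. The mixture would remain an inference with little precedent, which solid-state ¹³C NMR could help check.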